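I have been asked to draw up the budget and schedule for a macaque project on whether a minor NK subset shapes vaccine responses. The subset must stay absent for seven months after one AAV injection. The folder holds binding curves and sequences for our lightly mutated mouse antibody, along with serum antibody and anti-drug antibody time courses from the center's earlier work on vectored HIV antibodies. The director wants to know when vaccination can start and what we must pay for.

Anti-drug responses in time courses like these tend to track somatic mutation, and HIV broadly neutralizing antibodies are exceptionally mutated. Ours isn't. If I borrow their failure rate, I will probably budget for too many animals, months of grafting that could weaken binding, and immunosuppressants that would distort the vaccine response itself.

Mouse variable domains can support months of depletion, so my first budget line is a small pilot with ours left intact. I'll cost a tagged rhesus IgG1-LS chimera with three miR-142 target sites in the cassette. Seronegative animals will get AAV9 at 3 × 10^12 genome copies/kg over six intramuscular sites, with no immunosuppression. I also need assays for serum antibody, anti-drug antibody, target counts and tag-coated survivors.

The precedent is thin, and concurrent SIV infection may have helped it, so I'll schedule seven months of observation in uninfected animals before committing the vaccine cohort. Grafting goes under contingency, to be funded if rising anti-drug antibody coincides with collapsing serum levels and returning cells.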